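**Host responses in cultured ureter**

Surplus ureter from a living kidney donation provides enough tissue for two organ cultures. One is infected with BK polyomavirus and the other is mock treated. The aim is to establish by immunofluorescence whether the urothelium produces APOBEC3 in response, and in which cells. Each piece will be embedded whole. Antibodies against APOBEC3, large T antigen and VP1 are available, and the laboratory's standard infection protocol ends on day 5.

Fix both pieces at about day 21. Detectable APOBEC3 belongs to the cytopathic stage, so a five-day protocol invites a false negative. As late as day 14, both viral proteins may be widespread with scarcely any APOBEC3.

Co-label several levels, locate VP1-positive cells being extruded, and score their virus-negative neighbours separately against mock, because most signal lies there. The date rests on sparse, qualitative evidence, so trust a negative only if the sections contain late-stage foci and a positive control stains.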